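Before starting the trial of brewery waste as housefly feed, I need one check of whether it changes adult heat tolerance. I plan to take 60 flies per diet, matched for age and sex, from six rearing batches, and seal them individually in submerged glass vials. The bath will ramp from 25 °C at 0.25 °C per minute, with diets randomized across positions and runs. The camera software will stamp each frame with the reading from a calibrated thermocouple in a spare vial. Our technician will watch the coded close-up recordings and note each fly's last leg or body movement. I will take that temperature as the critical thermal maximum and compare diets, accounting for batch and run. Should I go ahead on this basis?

The question is whether anything in this assay could create or conceal a diet difference in heat tolerance. Sealing the vials raises the possibility of suffocation. From general knowledge, houseflies succumb in the mid-forties Celsius, so the ramp should last about 80 to 90 minutes. Even a 5 ml vial holds about 1 ml of oxygen, while a fly unable to sustain flight should use only a fraction of that. The enclosed air also limits drying, and so short a fast is unlikely to turn the assay into a comparison of food reserves.

Body size is a more specific concern, since brewery waste could produce smaller adults that warm faster. However, an insect this small follows the surrounding air within roughly a minute. At 0.25 °C per minute, any difference in lag between diets should amount to hundredths of a degree. The thermocouple sits in a vial, so it already captures the lag through the glass, and randomization keeps bath gradients from favouring either diet.

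The endpoint deserves the closest look. If one diet made flies sluggish, a detector of gross locomotion could mistake early rest for collapse. Here a person watches close-up footage for any leg or body movement, and even quiet flies normally struggle and twitch as heat becomes severe. The recording allows a pause to be distinguished from final stillness, while coding keeps expectations out of that judgement. Last movement comes later than loss of posture, but it is a conventional definition of the critical thermal maximum and applies equally to both groups.

Finally, flies reared together are not independent, and age or sex could mimic a diet effect. Matching, six batches and an analysis accounting for batch and run address those points. If individual scatter is around one degree or less, 60 flies per diet should resolve a difference of roughly half a degree, depending on batch variation, which suits a preliminary check.

None of these objections survives as a serious threat, and confidence in the design is high. The work should go ahead as planned.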